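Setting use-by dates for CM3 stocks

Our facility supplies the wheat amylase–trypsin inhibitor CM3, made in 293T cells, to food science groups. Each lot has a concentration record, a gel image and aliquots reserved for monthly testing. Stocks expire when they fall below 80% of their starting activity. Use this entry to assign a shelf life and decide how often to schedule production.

1. Use α-glucosidase inhibition as the activity measure. Newly made CM3 from this host can be inactive against both α-amylase and trypsin, so those enzymes may offer no starting activity from which to date a decline.
2. Qualify the assay on day zero, because support for it is sparse. Require a CM3 dose response, inhibition by acarbose and none by a mock purification. If CM3 fails, test another α-glucosidase source before rejecting the lot.
3. Remove or match glycerol, Tris, imidazole and sugars, since their effects could be mistaken for lasting activity.
4. Combine 50 µL each of diluted CM3 and yeast enzyme (about 0.1 U/mL, 100 mM phosphate, pH 6.8). Allow 10–15 minutes at 37 °C for binding.
5. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and monitor 405 nm for 20 minutes. Avoid excess substrate, which can hide competitive inhibition.
6. Find the concentration that halves the blank-corrected rate, and calculate 100 × IC50(day zero) / IC50(stored) monthly. Set shelf life at the last test before this drops below 80%, and schedule replacement lots within that interval.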